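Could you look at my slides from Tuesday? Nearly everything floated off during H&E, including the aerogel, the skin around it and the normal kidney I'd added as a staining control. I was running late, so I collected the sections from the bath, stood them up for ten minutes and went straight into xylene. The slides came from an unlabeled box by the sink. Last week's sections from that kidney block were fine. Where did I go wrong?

Almost certainly the sections were still wet when they went into xylene. Ten minutes standing leaves water between the section and the glass, so the tissue never bonds and floats away once the wax is gone. The kidney is the useful clue: that block was fine last week, so losing it too points to slide preparation rather than the aerogel or tissue processing.

The unlabeled slides are the second suspect, and may well have contributed. They could be plain glass, or charged slides that have deteriorated in the damp by the sink. A more distant third is the water bath, since grease, hand cream or added gelatin can stop charged slides from gripping.

Recut onto charged slides from a fresh, labeled box, using clean distilled water at 40 to 45°C with no additives. If your aerogel is polyurea-crosslinked silica, put some of those sections on egg albumin-coated glass too, since it tends to detach from charged slides during staining and albumin is more likely to hold it. Drain them upright for 15 to 30 minutes, dry overnight at 37°C, then bake for 30 to 60 minutes at 58 to 60°C and let them cool before xylene. If you see a blister of water under a section, wick it out from the edge before heating. On a rushed day, draining followed by an hour at 60°C is usually enough for kidney, but I'd leave the skin and aerogel overnight and stain the next morning.

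To find out whether the box is usable, add two kidney sections to that run, one on a fresh slide and one on a mystery slide, both properly dried. If both stay on, drying was the problem. If only the mystery slide sheds, discard the box. If both lift, check the stainer for a forceful rinse or overly alkaline bluing solution.

Should the kidney and skin hold while the aerogel alone lifts, that's a separate problem, probably because porous material has little contact with the glass. Try albumin slides with gentle hand staining, then tape transfer if needed. Tuesday's lost sections can't be rescued, but your blocks are unharmed, and any leftover unstained slides are worth baking and trying.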